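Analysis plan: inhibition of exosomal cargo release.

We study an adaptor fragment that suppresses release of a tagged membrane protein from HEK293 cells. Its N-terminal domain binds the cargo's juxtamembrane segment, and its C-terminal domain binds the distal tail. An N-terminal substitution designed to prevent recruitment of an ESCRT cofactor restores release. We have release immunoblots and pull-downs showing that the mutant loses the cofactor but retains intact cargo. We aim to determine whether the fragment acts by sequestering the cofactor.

The primary analysis will establish whether the substitution spares each cargo contact. Intact cargo cannot answer this, because attachment through the distal tail could conceal complete loss of juxtamembrane binding.

1. We will immunoprecipitate the parental and mutant fragments with intact cargo, cargo lacking the distal tail, and cargo lacking the juxtamembrane segment. All six combinations will have input lanes and tag-only controls. The deciding comparison uses cargo lacking the distal tail, where recovery by the parental fragment alone would expose a second defect. If neither fragment recovers it, that comparison is uninformative.
2. All of these tests will use the fragment plasmids from the release assay. Selectivity in the isolated N-terminal domain may not carry over to the longer protein.
3. We will mutate the fragment's distal-tail binding site and measure release. Persistent inhibition would mean that our original control could have been reporting a dispensable contact. It would not establish sequestration, since juxtamembrane binding remains.
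4. We will score truncations for cargo binding, cofactor binding and inhibition. Inhibition without cofactor binding, or cofactor binding without inhibition, would argue against simple sequestration. We will not assume that a piece inhibits because it binds cargo.
5. We will test whether cargo lacking the juxtamembrane segment escapes inhibition, using matched cells in which its baseline release is measurable. An unrelated cargo that needs the same ESCRT machinery will report general disruption.

We will attribute relief of inhibition to cofactor loss only if both cargo contacts survive separately. Should one fail, we will report that the substitution disrupts cofactor binding and a cargo contact, either or both of which may be required. If the deletions are uninformative, the mechanism will remain open.

Conclusions from short fragments will be restricted to those fragments. These overexpression pull-downs are qualitative and will not be presented as evidence of affinity or direct binding.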